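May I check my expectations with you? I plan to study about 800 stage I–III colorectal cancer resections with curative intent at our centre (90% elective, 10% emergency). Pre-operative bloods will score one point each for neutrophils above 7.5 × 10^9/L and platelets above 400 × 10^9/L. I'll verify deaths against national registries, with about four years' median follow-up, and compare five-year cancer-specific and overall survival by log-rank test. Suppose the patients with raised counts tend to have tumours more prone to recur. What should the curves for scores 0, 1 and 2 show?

If raised counts mark tumours that recur more often, cancer deaths should accumulate faster as the score rises. Most patients will score 0, and probably only a few dozen will score 2.

I do wonder about the emergencies, since obstruction or perforation raises neutrophils and worsens survival. As a rough estimate, if they make up a quarter of the raised-score patients against 5% of the rest, and their survival is 20 points lower, they would add about four points to the gap. That would widen a separation that, on your assumption, already exists, and it would leave the order intact. An elective-only analysis of the roughly 720 remaining patients would show its size.

So expect stepped curves, with score 0 doing best, score 1 intermediate and score 2 worst. Cancer-specific survival should separate most clearly, while overall survival follows the same order at lower levels. The score 2 curve will be the least precise, especially near five years, and may overlap score 1 even if the overall log-rank test is significant.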